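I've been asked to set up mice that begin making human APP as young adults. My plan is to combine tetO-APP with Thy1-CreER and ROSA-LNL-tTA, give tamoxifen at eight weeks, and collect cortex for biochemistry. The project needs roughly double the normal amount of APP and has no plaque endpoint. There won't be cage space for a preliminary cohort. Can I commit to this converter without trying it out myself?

Yes, I can. What settles it is that my driver, responder and induction age all match the conditions in which ROSA-LNL-tTA is known to work. With tetO-APP and either Thy1-CreER or CaMKIIα-CreER, it brings total APP in cortex and hippocampus to two to three times endogenous. That covers my requirement.

I must not accept ztTA as a substitute, however attractive its reported efficiency with a fluorescent reporter. In this same cross it leaves young adult cortex without detectable human APP after tamoxifen, and nobody knows why. That mismatch is also why I would blot induced and uninduced mice before expanding any unfamiliar combination.

For the experiment itself, I need animals heterozygous for all three alleles. I'll inject freshly made tamoxifen intraperitoneally at 180 mg/kg daily for five days, allow for losing about one mouse in ten, and harvest 14 days after the first dose. I'll report each animal's total APP/GAPDH divided by the nontransgenic mean ratio. I'm ordering ROSA-LNL-tTA and setting up the matings.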